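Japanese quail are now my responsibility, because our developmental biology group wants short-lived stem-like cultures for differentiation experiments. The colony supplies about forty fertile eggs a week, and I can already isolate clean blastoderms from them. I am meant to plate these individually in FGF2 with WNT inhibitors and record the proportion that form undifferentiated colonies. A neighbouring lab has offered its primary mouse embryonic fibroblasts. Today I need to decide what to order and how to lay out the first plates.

Accepting whichever mouse feeder is nearby is the normal shortcut, but it could make a workable medium look useless. With chicken blastoderms in this medium, primary fibroblasts yield colonies from only about a tenth of embryos, while STO cells support the large majority. I do not know that quail behave alike, so STO is my first choice and I will check the ranking myself.

I will order STO, inactivate it with mitomycin C at 10 µg/mL for two hours, wash it, and plate it on 0.1% gelatin the day before seeding. The neighbours' cells, also inactivated, will be the comparator. Embryos from each collection will be assigned randomly between them, one per well. All wells will receive IWR-1 plus XAV-939, at doses piloted on spare quail eggs, and 4 ng/mL FGF2, renewed daily.

For each feeder, I will count the share of embryos producing flat colonies with large nuclei and prominent nucleoli, then check pluripotency markers. Widespread differentiation will send me back to the feeder before I touch the FGF2. I will schedule experiments early, since even chicken cultures fade after several passages.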